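How much does a successful step say about the finished job? In fruit flies, travelling cones of actin separate bundled sperm. The cones can move normally without enclosing each sperm in membrane, so watching them misses failures that electron microscopy reveals.

Likewise, a gene restored to a Leishmania parasite can produce RNA inside a sand fly without yielding detectable protein there. Nobody knows why, but trusting the RNA overstates expression. Both checks stop before the requirement that fails.

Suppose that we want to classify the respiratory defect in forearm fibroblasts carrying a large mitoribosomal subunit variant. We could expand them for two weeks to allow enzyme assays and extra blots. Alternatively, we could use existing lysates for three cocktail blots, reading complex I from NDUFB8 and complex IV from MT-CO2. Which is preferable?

The quicker route also inspects an intermediate, which can look healthy when the end product is not. MT-CO2 corresponds to the moving cone or the RNA, and active complex IV to the completed task. Limited patient evidence shows that this mtDNA-encoded subunit can stay normal despite real enzyme deficiency. All three blots could therefore wrongly suggest that only complex I is affected.

Expand the cells. Measure respiratory chain activities, and probe nuclear-encoded COX4 separately from NDUFB8, which migrates nearby. If complexes I and IV both fall below their activity reference ranges, report combined deficiency even when MT-CO2 matches the controls.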